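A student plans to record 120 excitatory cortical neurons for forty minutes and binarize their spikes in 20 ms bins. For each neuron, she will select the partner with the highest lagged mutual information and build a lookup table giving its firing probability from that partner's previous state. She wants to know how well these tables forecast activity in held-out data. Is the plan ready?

She is selecting on a score that more than one kind of relationship can raise. This misleads whenever the winners are assumed to be all of one kind. Here, some selected partners may well predict silence, and such anticorrelated pairs are mostly unconnected in simulated networks. Anyone seeking excitatory synapses would need to split the high scores by the sign of the lagged correlation and keep the positive pairs.

Her question, however, concerns forecasting. A spike that signals a lower chance of firing is useful information, and a lookup table can represent a fall as readily as a rise. Whether a synapse joins the cells cannot change how well the table performs. She should proceed with unsigned mutual information, keep partners of either sign, and report the held-out performance as planned.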